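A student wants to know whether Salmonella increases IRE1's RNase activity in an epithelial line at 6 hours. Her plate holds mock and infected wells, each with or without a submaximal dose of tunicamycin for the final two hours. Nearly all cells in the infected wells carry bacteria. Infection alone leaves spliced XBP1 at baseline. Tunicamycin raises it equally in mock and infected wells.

**1. When can flat splicing mislead?**

It misleads when infection depletes RTCB, the ligase that rejoins cut XBP1 RNA. Evidence for this varies between laboratories, so check whether your own infected cells can splice.

**2. Which observation settles that here?**

Her infected cells splice normally when given tunicamycin, so their joining step works.

**3. What should she conclude?**

She can read the assay as usual and report no detectable increase in IRE1 RNase activity towards XBP1 at 6 hours. Kinase signalling is a separate question, and her conclusion needs no further experiment.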